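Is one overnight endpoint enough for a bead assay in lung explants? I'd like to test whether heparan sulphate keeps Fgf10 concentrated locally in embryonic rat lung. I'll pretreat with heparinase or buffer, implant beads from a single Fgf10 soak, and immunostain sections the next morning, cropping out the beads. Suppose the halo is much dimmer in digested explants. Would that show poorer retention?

It wouldn't by itself, because a dim halo could also reflect a bead that has run low. This happens with Fgf8 in embryonic mouse forebrain explants. After heparanase, expect about half the bead signal to be gone by four hours, with no detectable loss in untreated tissue. That doesn't establish what Fgf10 does overnight in lung, so look at your beads before cropping.

Stain both groups in one batch and choose a single exposure that doesn't saturate the beads. Trace a narrow strip at each bead's outer edge and subtract background from its intensity. A group difference larger than the variation among explants means your sources have diverged.

Since you're removing heparan sulphate, also fix separate explants early, with buffer controls alongside. One, two and four hours suit forebrain, and you could try those, checking beads at each. Keep at least two early times, as profiles can swap order while beads still agree.

If the overnight beads are depleted, say so, describe that halo as an inseparable mix of source and tissue effects, and make your tissue comparison at the times with matching beads.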